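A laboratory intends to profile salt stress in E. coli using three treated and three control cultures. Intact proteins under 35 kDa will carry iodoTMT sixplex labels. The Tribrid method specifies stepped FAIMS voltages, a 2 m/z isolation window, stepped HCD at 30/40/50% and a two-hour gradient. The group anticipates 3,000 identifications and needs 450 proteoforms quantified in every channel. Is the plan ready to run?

Notice that one operation is expected to yield two outputs, while the forecast counts only one of them. Where outputs have different energy requirements, an abundance of the easier says little about the supply of the harder.

In this method the easier output is sequence information. Of 3,000 identifications, roughly 40%, or 1,200, will contain cysteine and so carry a tag. Only about a quarter of these can be expected to show all six reporters. The group would finish with some 300 quantified proteoforms, and their accurate-looking ratios would give no hint that the method was at fault.

The plan needs revising, because intact proteoforms release reporters poorly at sequencing energies. Keep the FAIMS and isolation settings, but replace the stepped scan with two scans per precursor, CID at 25% for identification and HCD at 80% for reporters. Identifications should fall to about 2,100 while completeness roughly doubles, giving 2,100 × 0.4 × 0.6, or about 500. Since this barely clears the target, run a pilot and substitute its completeness before committing the samples.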